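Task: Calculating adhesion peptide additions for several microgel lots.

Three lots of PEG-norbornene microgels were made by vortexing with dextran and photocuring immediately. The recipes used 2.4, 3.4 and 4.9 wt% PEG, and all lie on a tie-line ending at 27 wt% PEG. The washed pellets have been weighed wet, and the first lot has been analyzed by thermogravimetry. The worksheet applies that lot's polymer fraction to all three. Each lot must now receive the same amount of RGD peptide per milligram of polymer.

Risk: The worksheet will probably underdose the higher-PEG lots. A shared tie-line guarantees equal droplet composition only at equilibrium. Freshly vortexed phases appear to be partly intermixed, so pellet solids climb approximately linearly with recipe PEG. The richest lot could hold around half again as much polymer per gram as the leanest.

Remedy:

1. Swell and pack every lot the same way, then reweigh and sample it.

2. Obtain each polymer fraction from the thermogravimetric loss at about 350–425 °C divided by the sample's wet mass.

3. Calculate peptide required = desired dose per polymer mass × wet pellet mass × that lot's fraction.

4. For future lots, fit fraction against recipe PEG with an intercept and interpolate. Simple proportional scaling would overcorrect.

Cautions: Measure separately any lot that stood a long time before curing, as its fraction may be higher. Equal dosing does not make stiffness equal, which depends on both overall PEG and phase volume ratio. The trend has had little testing, so verify that a lot with unchanged PEG on another tie-line gives similar solids.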